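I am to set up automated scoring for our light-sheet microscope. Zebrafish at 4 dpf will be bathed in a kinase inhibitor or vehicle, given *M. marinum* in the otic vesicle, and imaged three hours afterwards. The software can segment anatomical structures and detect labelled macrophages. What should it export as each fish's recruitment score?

A vesicle mask would discard the macrophages that gather around the ear at this age. Before programming anything, I need wider volumes from infected and mock-injected wild types.

If many recruits lie outside, I'll try summing separate counts from the interior and a shell covering the excess over mocks. That score isn't validated, so I'll freeze the shell before comparing treatments, give each treatment its own mocks, and test other thicknesses. If the conclusion shifts, I'll move injections to 3 dpf and count inside at four hours.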